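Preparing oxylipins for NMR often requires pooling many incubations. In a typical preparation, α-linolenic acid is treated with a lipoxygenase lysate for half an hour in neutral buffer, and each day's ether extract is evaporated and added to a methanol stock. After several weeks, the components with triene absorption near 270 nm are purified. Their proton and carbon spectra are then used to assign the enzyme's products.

NMR describes the compound in the tube, which may have formed during pooling. Although leukotriene A4 hydrolyzes within seconds, its 15,16-epoxytriene analogue apparently lasts long enough for some to enter the ether extract. In a methanol stock, it gradually yields two 9-methoxy-16-hydroxy diastereomers in a 1:1 ratio. Their spectra can be assigned perfectly even though the enzyme made neither.

Build the pool in dry acetonitrile instead. Minimize acid during extraction, remove water, evaporate without warming and hold the material at −80°C under argon in amber vials with PTFE-lined caps. Keep any later exposure to methanol short, and avoid dissolving crude material in deuterated methanol.

Reserve one small portion in ordinary methanol and follow both stocks by GC/MS of the silylated methyl esters. An equal pair of mass 410 that accumulates only in methanol indicates that epoxide was extracted intact. If an existing pool yields such methyl ethers, describe them as artifacts of storage.

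Evidence for survival is indirect and limited to one enzyme system. Protection by acetonitrile has not been demonstrated, so check the pool against a fresh batch.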